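An antibody Fab fragment weighs about 50 kilodaltons and contains one heavy and one light chain. Some heavy chains, though, pair with each other, making a dimer that binds no antigen and weighs nearly the same. A gel shows one tidy band, and you overestimate how much working antibody you have.

Enzymologists meet this when they follow the attachment of the protein LC3B to lipid. The product runs faster on a gel than the starting protein, but so can a soluble intermediate. Count the whole fast band and a failed reaction may look productive. In both cases, one position holds two things, and the expected one gets all the credit.

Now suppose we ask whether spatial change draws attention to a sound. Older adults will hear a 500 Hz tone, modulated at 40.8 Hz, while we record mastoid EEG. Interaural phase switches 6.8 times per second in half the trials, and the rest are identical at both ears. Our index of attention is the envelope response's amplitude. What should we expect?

Think of that spectral peak as a band. What else runs there? The brain's response to switching isn't sinusoidal, so it has harmonics, and six times 6.8 is 40.8. The envelope response is our Fab or lipidated protein, and the harmonic is our dimer or intermediate.

Unlike proteins, waves can cancel, so the analogy gives no direction. You might even predict a drop, since isolated phase changes briefly suppress the 40 Hz response. On limited evidence, expect a modest rise, which we could mistake for attention.

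The harmonic may be what inflates that peak, and no longer epoch will separate it. Look at 34.0 and 47.6 Hz: switching peaks about as large as the difference between conditions make overlap plausible. Don't subtract them, because phase matters. For a safer envelope comparison, including any check of recording quality, modulate at 81.6 Hz, where the harmonics appear to have died away.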